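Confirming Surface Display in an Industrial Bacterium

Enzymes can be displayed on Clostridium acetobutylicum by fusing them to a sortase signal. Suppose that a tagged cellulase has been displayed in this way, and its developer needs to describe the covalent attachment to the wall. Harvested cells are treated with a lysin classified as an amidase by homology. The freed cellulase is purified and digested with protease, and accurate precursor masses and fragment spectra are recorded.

Most analysts would first search for stems beginning with L-Ala and accept an accurate match. Yet homology does not establish where a lysin cuts, and harvested cells contain hydrolases of their own. Intact C. difficile treated with the presumed amidase CD27L can yield anchors starting at D-Glu. Whether other species do so must be checked individually.

Build the candidate list both with and without L-Ala, retaining sugar-bearing forms and any known wall modifications. To the peptide ending at the sorting-motif threonine, add 71.0371 Da per Ala, 129.0426 per Glu, 172.0848 per meso-diaminopimelate (mDAP) and 57.0215 per Gly.

The decisive step is fragmentation, because positions 1–3 and positions 2–4 both add 372.164 Da. The untrimmed stem loses 71.037 and 200.080 Da. The trimmed stem loses Glu (129.043 Da), leaving y ions shifted by 243.122 Da, and sheds C-terminal alanine as 89.048 Da. Accept an order only when several ions agree and cannot arise from the cellulase's own residues. Finally, confirm attachment through mDAP with threonine-containing y ions shifted by 172.085 Da.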